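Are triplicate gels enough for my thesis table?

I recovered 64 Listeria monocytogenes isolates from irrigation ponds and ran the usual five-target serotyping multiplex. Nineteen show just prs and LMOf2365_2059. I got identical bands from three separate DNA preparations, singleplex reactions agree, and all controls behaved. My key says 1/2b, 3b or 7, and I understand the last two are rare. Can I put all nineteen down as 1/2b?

Not yet. Your repeats establish which genes are there, but the key omits two other owners of that pattern. One is ST782, a serotype 4b clone in clonal complex 2 that has no LMOf2365_1900. The other is a set of 1/2a strains, including members of ST1055, ST1492 and ST1494, that dropped lmo0737 and picked up LMOf2365_2059. Both turn up in surface water, and both would give you perfect triplicates.

Here is what I would do.

1. Enter the nineteen as "PCR profile IIb, serotype unconfirmed," leaving separate fields for the final call and its evidence.
2. Look through your other lanes for prs, lmo0737 and LMOf2365_2059 together, and follow those up too. From a pure culture that is a real profile, so far associated with 1/2a. Add LMOf2365_1900 and it means the 4b variant IVb-v1.
3. Sequence these isolates and see which serotyped references they cluster with by core-genome multilocus sequence typing (MLST). This is the step that matters most. Real 1/2b falls in lineage I and 1/2a in lineage II. Since ST782 is lineage I too, get the clone as well. The pipeline's "serogroup" column is just your PCR done on a computer.
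4. If antisera are easier to obtain, use complete O and H panels on live cultures instead. O catches the 4b strains, and H catches the 1/2a strains.
5. If you can afford neither, screen with seven-locus MLST or extra lineage-specific and 4b-specific PCRs. Those extra markers can also move, so keep the unconfirmed label wherever doubt remains.
6. Believe serology or clustering over bands. Check the genes flanking a missing marker to exclude an assembly gap, and don't extrapolate bands across a sequence type. ST912 and ST1082, for example, vary internally.

All nineteen may be fine, as nobody knows how common these exceptions are in nature. Report the number reassigned divided by the number of IIb isolates you checked.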